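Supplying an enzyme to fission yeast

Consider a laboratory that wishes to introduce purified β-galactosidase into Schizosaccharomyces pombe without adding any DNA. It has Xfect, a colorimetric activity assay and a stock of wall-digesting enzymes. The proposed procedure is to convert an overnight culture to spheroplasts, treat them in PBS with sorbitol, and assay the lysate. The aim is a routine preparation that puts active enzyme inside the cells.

The digestion is scheduled before there is any sign that it is needed. In Saccharomyces cerevisiae and Candida utilis, Xfect takes β-galactosidase through the intact wall, and total activity, counting enzyme on the surface, resembles that of spheroplasts. In C. utilis, the gain comes from using early-log cells in salt-free MES, which more than doubles the total from the standard PBS procedure. Fission yeast builds a different wall, so call intact cells a sensible first bet and let MES compete with PBS.

1. Grow the yeast in rich medium and harvest in early log phase, below an OD600 of 1.
2. Suspend half in 10 mM MES, pH 6.0, with no salt, and half in PBS. Borrow the C. utilis density of 4 × 10⁷ cells per mL.
3. For each reaction, premix 4 µg of enzyme with Xfect for 30 minutes at room temperature, using the manufacturer's dose and volume. Prepare enzyme without Xfect as a control for each buffer.
4. Expose the cells for 30–120 minutes at 20–37°C, keeping conditions identical across tubes. Wash with PBS.
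5. Reserve a portion for total activity. Washing leaves some enzyme outside, so treat the remainder with 1% trypsin in PBS for 5 minutes at 37°C and wash again.
6. Lyse and assay equal numbers of cells. The trypsin-treated portion measures internal enzyme, including any in endosomes or vacuoles. Confirm separately that the protein acts in the compartment where it is wanted.

Should internal activity be too low in both buffers, it is fair to start suspecting the wall. Transfect intact cells and spheroplasts in the same osmotically supported buffer, and compare equal cell numbers after trypsin. Unless spheroplasts clearly win that comparison, keep the wall and adopt the buffer that gives more internal activity.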